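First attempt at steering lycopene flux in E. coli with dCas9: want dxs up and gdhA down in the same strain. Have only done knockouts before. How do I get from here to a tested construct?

I'd use one dCas9 with two guides on the same MS2 scaffold RNA: one recruiting MCP-SoxS to activate dxs, and one to repress gdhA. A plain sgRNA can outcompete the activating guide for dCas9, while the MS2 version still represses when bound inside a gene. Activation is the uncertain half, so test each separately first.

1. Establish a baseline strain carrying crtE, crtB and crtI, such as one with pAC-LYC. Get published CRISPRa plasmids from Addgene, checking origins and markers for compatibility, and reproduce their reporter activation.
2. Design three gdhA guides with NGG PAMs that bind the non-template strand early in the gene.
3. Design four to six activation guides about 60 to 100 bases upstream of the transcription start. Position matters to within a few bases. Since dxs lies downstream of xseB and ispA in an operon, target that promoter.
4. Clone and sequence the guides, then choose the best by RT-qPCR.
5. Compare non-targeting, dxs-only, gdhA-only and combined strains in triplicate at 30 °C for 24 to 48 hours. Competition varies between setups, even with matched scaffolds, so recheck both transcripts and lower gdhA guide expression if dxs activation drops in the combined strain.
6. Extract pellets in acetone at 55 °C for 15 minutes in the dark, read at 474 nm and normalise to biomass.

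Use defined medium with ample ammonium, as gdhA effects depend on the medium. If activation fails, express dxs from a weak inducible promoter. A gdhA knockout makes a useful benchmark for the knockdown.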